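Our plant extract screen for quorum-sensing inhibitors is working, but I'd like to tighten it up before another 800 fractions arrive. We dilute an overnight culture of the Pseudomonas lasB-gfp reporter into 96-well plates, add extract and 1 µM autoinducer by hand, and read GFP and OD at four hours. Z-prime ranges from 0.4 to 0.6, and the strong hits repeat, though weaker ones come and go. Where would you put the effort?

I'd put most of the effort into consistent dispensing and duplicate plates. The screen is sound, and weak hits will naturally flicker at a Z-prime of 0.4 to 0.6.

Mix the autoinducer into the bulk diluted culture, then dispense with a multichannel, which removes one small-volume addition. Start from the same OD and overnight age each time, match solvent across wells, and stagger plates so that each is read at four hours.

Before the fractions arrive, run one autoinducer titration. Sensitivity differs widely between setups, so 1 µM may or may not saturate yours. Use log-spaced doses from about 1 nM to at least 10 µM, confirm a plateau, then add points around the midpoint. If 1 µM is saturating, dropping to between the EC50 and EC80 should reveal weak competitive inhibitors, provided Z-prime holds. Also run a plate of identical wells, and fill the perimeter with medium only if you see edge effects.

Screen on two separate days with different well positions, normalising each plate to its own eight or so high and low controls. Retest anything about three standard deviations below the solvent control as a dilution series.

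The most useful addition is a counterscreen with constitutive GFP, since plant compounds often quench fluorescence or slow growth. Read plates at time zero to catch colour and autofluorescence, and flag wells where growth falls by more than about 15%. Confirm the survivors with an elastase assay in the wild type before spending time on purification.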